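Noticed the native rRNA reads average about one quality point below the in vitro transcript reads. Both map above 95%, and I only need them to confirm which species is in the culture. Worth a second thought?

No, that's expected. Native rRNA carries modified bases that shift the current and make the basecaller slightly less certain, while the in vitro transcript has none. A gap of about one quality point fits that well, and with both mapping above 95%, the reads are fine for confirming the species.

Go ahead and build a consensus from a few hundred near-full-length native reads, then BLAST it against a curated rRNA database, since related species can also map well to your reference. If a few mismatches fall at known modification sites, they are probably basecalling errors and shouldn't count against the match.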